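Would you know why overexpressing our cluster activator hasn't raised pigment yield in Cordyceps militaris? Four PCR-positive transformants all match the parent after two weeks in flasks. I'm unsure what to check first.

My first suspicion is that the activator isn't actually overexpressed, since a positive PCR only shows that the DNA is present. Run RT-qPCR on the activator and the cluster's core biosynthetic gene against the parent, at around days 4 and 8, with a no-RT control.

- If the activator isn't raised, confirm that the cassette is intact, purify single-spore isolates, and screen more transformants or try a strong native promoter such as gpd or tef1.
- If only the activator is raised, sequence the construct and check the gene model. The protein may also need a partner or signal.
- If both are raised, suspect precursor supply, or that this cluster makes something else. Compare mycelium and broth by HPLC.

Check your lighting too, because C. militaris pigmentation depends strongly on light. Try several days of illuminated static culture.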